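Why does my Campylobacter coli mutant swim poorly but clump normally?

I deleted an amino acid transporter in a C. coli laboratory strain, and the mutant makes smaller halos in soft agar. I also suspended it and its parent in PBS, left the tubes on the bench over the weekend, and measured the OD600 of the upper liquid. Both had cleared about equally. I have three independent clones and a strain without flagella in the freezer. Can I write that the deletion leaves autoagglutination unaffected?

Best answer: Matching readings arise when two strains clump equally well, but also when the conditions let a weaker strain settle as fully as its parent. In the related C. jejuni, a partial flagellar defect can be invisible in PBS and plain Mueller-Hinton (MH) broth, yet appear at 24 hours in MH broth with 0.002% Tween-20. By 48 hours it can fade even there. Your small halos make a partial defect plausible, so try the following.

1. Harvest overnight growth from MH agar into MH broth. Include the parent, the aflagellate strain, and all three clones, which guard against phase variation.
2. Prepare triplicate glass tubes, each with 5 mL at an OD600 of 1.0 in MH broth containing 0.002% Tween-20. That takes 10 µL of a 1% stock per tube. Prepare matching sets in PBS and plain broth.
3. Immediately remove the top 1 mL and read it against the same medium.
4. Leave the rest undisturbed in air at room temperature.
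5. Gently sample the top 1 mL at 24 hours, your main endpoint, and again at 48 hours.
6. Calculate percent autoagglutination as 100 × (initial OD − later OD) / initial OD.

The parent should settle and the aflagellate strain should stay cloudy, with a partial defect falling between them. If parent and mutant have both cleared by 24 hours, add earlier readings from separate tubes. Then fix the conditions, repeat with fresh cultures, and report every medium you tried. Check any defect by complementation, flagellar counts by electron microscopy, and swimming in 0.4% MH agar.

The detergent may weaken adhesion enough to expose a difference in rate, but that is untested. The evidence is narrow even in C. jejuni, so let your own three-medium pilot tell you whether the recipe suits C. coli.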